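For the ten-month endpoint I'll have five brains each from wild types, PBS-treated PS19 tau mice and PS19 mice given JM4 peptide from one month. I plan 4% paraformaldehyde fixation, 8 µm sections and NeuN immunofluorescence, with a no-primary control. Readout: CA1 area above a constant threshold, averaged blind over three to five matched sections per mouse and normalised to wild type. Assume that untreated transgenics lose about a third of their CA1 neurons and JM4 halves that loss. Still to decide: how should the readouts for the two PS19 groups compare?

The JM4 group should read higher, at roughly 83% of wild type against roughly 67% for PBS. That is a gap of about 17 percentage points, or about 25% more NeuN-positive area than in the untreated transgenics.

Losing a third of the neurons leaves two thirds, and halving that loss leaves five sixths. NeuN labels neuronal nuclei and cell bodies, so the area above threshold should fall roughly in step as the pyramidal layer thins. Overlapping cells and changes in cell size make area an approximate stand-in for number, but 8 µm sections limit the overlap, and modest departures from proportionality would not reverse the order. Matched sections, a constant threshold and blind scoring keep the groups comparable, while the no-primary control shows whether background reaches the threshold.

Each mouse contributes one averaged value, giving five per group. Individual values may overlap, so statistical significance will depend on the spread between animals. The expected order of the means is wild type, then JM4, then PBS.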